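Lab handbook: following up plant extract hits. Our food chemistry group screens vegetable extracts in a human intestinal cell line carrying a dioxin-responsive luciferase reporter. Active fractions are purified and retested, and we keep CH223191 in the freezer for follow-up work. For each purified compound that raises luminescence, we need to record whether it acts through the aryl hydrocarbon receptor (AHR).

1. Titrate each compound with and without 10 µM CH223191, because excess alone guarantees nothing. In hepatoma reporters, expect even 100 nM SU5416, a true AHR agonist, to keep most of its signal.
2. Include 1 nM TCDD with and without antagonist to verify that blockade works. Findings on resistance vary between labs, so check it in our intestinal cells.
3. If TCDD is blocked but your compound is not, compare AHR-deficient and wild-type cells before rejecting the hit. A signal that disappears without the receptor is AHR-dependent, however poorly the antagonist performs.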